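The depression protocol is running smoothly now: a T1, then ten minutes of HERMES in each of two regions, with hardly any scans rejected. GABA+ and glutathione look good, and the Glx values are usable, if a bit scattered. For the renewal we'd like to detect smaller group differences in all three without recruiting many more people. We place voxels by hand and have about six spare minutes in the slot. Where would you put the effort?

I'd spend the six minutes on a short-TE scan in each region as your primary Glx measure, and automate voxel placement. Glx is your weakest measure, and HERMES at TE 80 isn't optimised for it. PRESS at TE 30 to 35 ms, TR 2 s and 64 averages takes just over two minutes per voxel, leaving time for water references. Copy the HERMES voxel and shim. Semi-LASER is better if you have it, because it reduces chemical shift displacement.

Placement can help all three metabolites for little scan time. Use your scanner's automatic alignment or register template voxels to each T1. Failing that, use a landmark guide with screenshots and check overlap regularly.

Lengthening each HERMES scan from 10 to 13 minutes would cut thermal noise by only about 12%, and between-person scatter by less. I'd choose that only if GABA+ or GSH is the primary outcome and is clearly noise-limited.

Before writing the renewal, scan about ten people twice, repositioning between scans. That gives you a rough split of measurement and biological variance for the power calculation, and shows whether the new Glx is better. If biology dominates, gains will come from consistent scan times and prespecified covariates such as age, sex, medication, smoking and grey matter fraction.

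Keep HERMES itself unchanged so that you can pool old and new HERMES data. Analyse its Glx separately as exploratory, since it can rank people differently from short-TE Glx, which rescaling won't fix. In adults, the GABA difference spectrum often gives less scattered Glx than the sum. That doesn't hold everywhere, so compare their SD/mean in each region.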